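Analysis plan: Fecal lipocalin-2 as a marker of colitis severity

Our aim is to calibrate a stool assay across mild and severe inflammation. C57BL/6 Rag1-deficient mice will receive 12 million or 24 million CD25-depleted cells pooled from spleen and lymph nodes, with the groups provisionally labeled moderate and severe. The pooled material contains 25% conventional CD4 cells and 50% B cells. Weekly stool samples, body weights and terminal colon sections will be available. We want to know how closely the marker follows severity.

The group labeled severe will receive 6 million conventional CD4 cells together with 12 million B cells, and may turn out to be the healthier group. With residual CD25−Foxp3+ cells, those numbers can restore regulatory T cells after transfer. Using dose as a stand-in for severity could then make a good marker appear to run backward.

1. We will label groups by dose alone and use blinded histology as the measure of severity. The primary analysis will be the rank correlation between lipocalin-2 and colon score. Dose comparisons will be two-sided.
2. Every inoculum will be stained for CD4, CD25, Foxp3 and B220. Subset doses will be reported as fraction times viable count. We will flag preparations combining roughly 6 million conventional cells, B cells in the region of 10 million or more, and residual Foxp3+ cells, even at 1% of CD4 cells.
3. The 12 million dose, containing 3 million conventional cells, will be our source of diseased mice. Earlier sampling will supply milder lesions.
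4. Both doses will first be piloted together. Support for the threshold is slight, and it may differ with Rag1 hosts, lymph node cells, our microbiota or our depletion.
5. Any arm needing more T cells will use purified CD4 cells, which still cause colitis at 6–10 million.
6. Main necropsies will be fixed at day 28, with earlier euthanasia for welfare. Time to endpoint is unsuitable because protected mice may stay well for months.
7. Blood Foxp3+ frequency among CD4 cells will be summarized on days 14 and 28. We expect protected animals to run a little over twice as high by day 28, but will apply no cutoff.
8. No mouse will be classed as protected from weight or blood results alone, because both can look reassuring despite severe colitis.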